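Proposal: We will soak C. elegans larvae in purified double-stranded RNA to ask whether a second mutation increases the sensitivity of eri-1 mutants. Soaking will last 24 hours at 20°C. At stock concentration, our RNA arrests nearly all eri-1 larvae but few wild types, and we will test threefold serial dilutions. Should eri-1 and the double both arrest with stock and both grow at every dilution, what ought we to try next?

Review: That outcome would mean that the response had switched off somewhere in an interval you had not sampled. This is a risk whenever a yes-or-no endpoint is driven by an agent that is only just strong enough. A little less puts most individuals under the required level, and differences between groups show only in a thin band near the top dose.

Your stock may be only just strong enough for eri-1, given how little it does to wild type. The two strains could differ substantially between full and one-third strength, and still be reported as identical.

Feeding RNAi gives grounds for this suspicion, though modest ones. Diluting cel-1 bacteria just 1.5-fold with vector can reduce almost complete arrest in lin-35 mutants to about 5%, probably through a threshold in knockdown. Whether soaking behaves similarly has to be tested.

I would therefore try eri-1 at 100%, 85%, 75%, 67% and 50% of stock, holding buffer, volume and time constant, and continue lower only if arrest is still common at 50%. A steep response should appear as a sharp fall across one or two steps. Settle for the highest concentration giving about 5–20% arrest, which leaves plenty of room for enhancement, and soak the double and both singles in aliquots of that same dilution.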